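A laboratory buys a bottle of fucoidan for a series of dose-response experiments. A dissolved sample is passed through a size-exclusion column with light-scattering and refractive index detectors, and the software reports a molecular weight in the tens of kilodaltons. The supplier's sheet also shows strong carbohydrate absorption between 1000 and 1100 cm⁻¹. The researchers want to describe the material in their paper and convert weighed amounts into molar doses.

Consider what produces each signal. Scattering depends on molar mass and concentration without identifying the substance. Absorption at 1000–1100 cm⁻¹ comes from carbon–oxygen bonds, which mannitol also has. Both observations can therefore occur without fucoidan.

Identity must instead follow from what distinguishes fucoidan, namely fucose and sulfate. Acid releases fucose, so hydrolyze 10 mg of untreated powder in 2 M trifluoroacetic acid at 120 °C for two hours. Dry, redissolve, filter and quantify per gram by anion-exchange chromatography with pulsed amperometry, using fucose, glucose, mannitol and uronic acid standards.

Sulfate absorbs at 1210–1260 cm⁻¹, and combustion analysis allows it to be counted. In 100 g of powder there are %S/32 moles of sulfur and, assuming six-carbon residues, %C/72 moles of sugar. If all sulfur is bound sulfate, dividing gives 2.25 × (%S/%C) sulfates per sugar.

For each lot, require substantial fucose, the sulfate band and a ratio well above zero, although no cutoff is validated. Replace powder lacking fucose or sulfate, and calculate molarity only after confirmation.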